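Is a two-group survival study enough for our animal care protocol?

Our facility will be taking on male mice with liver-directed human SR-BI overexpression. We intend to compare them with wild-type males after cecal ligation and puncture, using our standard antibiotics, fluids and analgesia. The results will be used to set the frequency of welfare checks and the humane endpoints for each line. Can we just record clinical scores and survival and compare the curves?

Your results are going into a monitoring schedule, with no claim about why the animals die. For that purpose, the two-group comparison is right.

This line needs a more elaborate design when someone wants to blame its excess deaths on innate immunity. The males have very little adrenal lipid and mount a reduced corticosterone response to sepsis, so that question calls for steroid and vehicle arms in both genotypes. You need to know when and how often mice deteriorate under your standard care, and a plain comparison tells you that whatever the cause. Adding steroids would use extra animals to describe a treatment you don't plan to give.

1. Agree on provisional humane endpoints and a clinical score sheet with your veterinarian before any surgery.
2. Use age-matched males, preferably littermates, and mix the genotypes across operating sessions.
3. Keep ligation length, needle size, antibiotics, fluids and analgesia the same as in the work the protocol will cover.
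4. Observe both groups frequently from the outset, including overnight. Be ready for more losses among the overexpressers.
5. At every check, record the clinical score, ideally without knowing the genotype. Note when each mouse reaches an endpoint or is found dead.
6. Draw a Kaplan–Meier curve with confidence intervals for each genotype. Count euthanasia at a humane endpoint as an event, and censor mice still alive when observation ends.
7. Find the periods when each curve falls fastest. Then look back through the score sheets for the signs that preceded those losses and how much warning they gave.

Put your most frequent checks in those periods, space them closely enough to catch the warning signs, and write the resulting schedule and endpoints into the protocol for each line.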